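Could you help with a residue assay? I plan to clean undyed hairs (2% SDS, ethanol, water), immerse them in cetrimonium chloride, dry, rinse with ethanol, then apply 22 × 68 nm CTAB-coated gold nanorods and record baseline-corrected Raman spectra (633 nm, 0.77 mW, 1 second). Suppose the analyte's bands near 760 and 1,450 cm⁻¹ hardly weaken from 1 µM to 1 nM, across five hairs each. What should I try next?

A thousandfold dilution with almost no change in signal suggests that something constant is producing those bands. A saturated surface could give a plateau, but that is unlikely down to 1 nM, especially after an ethanol rinse that removes some of the residue.

Could the hair or the nanorods be responsible? Keratin has a CH bending band near 1,450 cm⁻¹, so it may contribute. The coating is the larger problem, because CTAB is cetrimonium bromide, which has exactly the same cation as your analyte. The band near 760 cm⁻¹ comes from its trimethylammonium headgroup, and the one near 1,450 cm⁻¹ from CH₂ and CH₃ bending. Changing the counterion does not usefully distinguish either.

The amounts and positions both favor the coating. Nanorod suspensions commonly contain roughly 0.1 to 1 mM CTAB even after washing, which is at least a hundred times your highest soaking concentration. The bound layer also sits directly on the gold, where enhancement is strongest. Baseline correction leaves these real peaks intact, and five hairs will just reproduce them. The flat response therefore gives no evidence of detection at 1 nM, and further dilution or longer acquisition will not help.

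Next, run hairs soaked in water alone through the whole procedure, alongside nanorods dried on a clean support and hair without nanorods. I expect both nanorod blanks to show essentially the same two bands. Then switch to particles made without cetrimonium, such as citrate-capped gold or silver, whose negative surface should also attract your analyte. Exchanging the coating on your existing rods is less dependable, since a little leftover CTAB could still dominate. Repeat the concentration series with those CTAB-free particles, accepting only signal that exceeds the matched hair blank and rises with dose.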